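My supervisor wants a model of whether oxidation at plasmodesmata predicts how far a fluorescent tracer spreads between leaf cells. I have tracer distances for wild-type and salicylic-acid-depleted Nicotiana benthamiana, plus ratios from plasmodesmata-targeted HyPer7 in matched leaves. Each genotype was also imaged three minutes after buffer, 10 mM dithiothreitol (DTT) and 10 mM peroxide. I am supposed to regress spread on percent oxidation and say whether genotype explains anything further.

Before fitting anything, I need to trust the predictor. If I give each genotype its own DTT zero, a bad zero becomes a genotype-specific error that the regression will read as biology. Salicylic-acid-depleted leaves are a real risk, because DTT can push their sensor towards oxidation even when resting ratios look normal. Their index would come out too low, perhaps negative. The evidence is narrow, so my own images must decide.

I will plot DTT against buffer for each genotype and drop any DTT reference that is not lower. A replacement would need new leaves expressing plasmodesmata-targeted ascorbate peroxidase, with no DTT, shown to read below controls lacking the enzyme.

Until then, if the peroxide maxima are similar and imaging was matched, I will put wild-type endpoints into 100 × (R − Rmin)/(Rmax − Rmin) for all leaves and call the predictor wild-type-referenced. If the maxima differ, I will use ratios relative to wild-type buffer. Finally, I will refit on raw ratios. A genotype effect that appears only after calibration points to my references.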